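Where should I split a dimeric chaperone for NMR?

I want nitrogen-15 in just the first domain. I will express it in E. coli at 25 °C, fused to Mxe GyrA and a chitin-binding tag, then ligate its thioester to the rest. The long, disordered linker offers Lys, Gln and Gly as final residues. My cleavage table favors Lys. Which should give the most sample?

Best answer: Clone all three, because the table can mislead in both directions. Lys and Gln junctions, like Arg, often lose about half the fusion to cleavage before harvest. Gly, though poorly rated, releases well with thiol and gives tens of milligrams of fragment per liter.

That is known for flexible linker sites in one large protein, and the surrounding sequence could matter more than the last residue. Results also vary between labs, so test your chaperone without isotope.

Express each fusion for 6 hours at 25 °C and estimate the intact fraction on a gel. Check the cysteine partner too, if it is an intein fusion. Bind to chitin without thiols, then cleave for over 12 hours at room temperature with 200 mM MESNA in 500 mM HEPES, pH 7.4. Look for uncleaved fusion on the beads.

Ligate at matched concentrations and assay chaperone activity. If you substitute Gly anywhere, run the native residue beside it. Label whichever construct delivers the most active, ligated chaperone per liter.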